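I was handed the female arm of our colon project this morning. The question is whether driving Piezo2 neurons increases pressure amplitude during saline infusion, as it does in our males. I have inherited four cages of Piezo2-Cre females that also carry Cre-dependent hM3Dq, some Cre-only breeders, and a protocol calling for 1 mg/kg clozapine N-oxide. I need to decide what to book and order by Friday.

I should breed Cre-only mice and inject their colon walls with retrograde AAV-hSyn-DIO-hM3Dq-mCherry, leaving the inherited females undosed. With receptors across the entire lineage, the male protocol could kill them. I cannot count on titrating down or switching to intrathecal injection, since both can still leave females fighting for breath.

I will budget two months for expression, then compare baseline with recordings after 2 mg/kg intraperitoneally, keeping an eye on respiration. I also need injected males as positive controls. If they respond and well-labeled females don't, that may be biology, so I won't simply raise the dose.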